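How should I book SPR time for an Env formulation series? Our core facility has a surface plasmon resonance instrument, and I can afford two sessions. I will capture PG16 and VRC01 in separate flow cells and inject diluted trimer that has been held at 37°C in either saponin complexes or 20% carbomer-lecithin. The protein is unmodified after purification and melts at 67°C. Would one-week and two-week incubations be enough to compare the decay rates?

Best answer: Thermostable, unfixed Env can lose all detectable binding within three days in warm carbomer-lecithin, while keeping about half for a week in saponin. Your schedule could therefore miss one curve entirely. Stagger incubation starts so that samples aged 0, 2, 6, 12, 24, 48, 72 and 168 hours finish together. Subtract adjuvant blanks and express each response as a percentage of its untreated starting value, within the linear range. Expect apex and CD4-binding-site signals to disappear together, so avoid their ratio. Evidence is limited and detection limits vary, so check native gels.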